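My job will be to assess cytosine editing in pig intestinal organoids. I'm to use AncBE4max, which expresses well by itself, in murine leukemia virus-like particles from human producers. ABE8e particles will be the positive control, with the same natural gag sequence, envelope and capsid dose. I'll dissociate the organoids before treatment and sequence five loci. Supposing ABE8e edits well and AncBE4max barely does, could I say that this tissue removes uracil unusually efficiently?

I would be using one passenger to vouch for the delivery of another. That only works if both arrive in similar amounts and need similar amounts. When each is synthesized in one piece with a carrier, the carrier's gene can keep both scarce, and only the more demanding enzyme will reveal it.

Gag is the carrier here, and ABE8e is probably the forgiving passenger. Matching capsid doesn't help, because the helper supplies capsid whether or not editor goes in. I could end up attributing to pig intestine a weakness that arose in the producer flask.

The native Gag coding sequence can limit AncBE4max packaging even with a well-expressed editor and a proven backbone. Rewriting it in human codons roughly doubles editor content, although why is unsettled. Whether that improves editing in organoids is something I'll have to test.

I'll order the fusion's Gag optimized for human cells, since the pig cells never translate it, and leave the protein and helper as they are. I'll make old and new particles together, determine editor per p30 capsid by ELISA, and compare dose curves locus by locus. More cargo with more editing would implicate supply. Unchanged cargo would send me to fusion expression and the plasmid ratio. Only more cargo without more editing would move repair onto my shortlist.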